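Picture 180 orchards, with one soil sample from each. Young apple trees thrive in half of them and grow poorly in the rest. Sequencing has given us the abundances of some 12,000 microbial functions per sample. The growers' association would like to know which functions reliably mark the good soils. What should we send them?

A hasty answer would tell them that hardly any do. You rank by SHAP, prune repeatedly, keep whatever every data split agrees on, and find almost nothing. Accuracy looks fine, so you believe it. But every split holds a veto, and an unsteady ranking can empty your list without hurting prediction.

Begin instead with Gini importance, averaged over twenty random forests, each given its own seed and validation subset. That tends to select more reproducibly. Do this inside each of ten training splits. Plot the averages from largest to smallest, join the ends with a line, and cut where the curve sags farthest beneath it. Repeat with the survivors, five rounds at most, intersecting the ten lists each time.

Now find the round with the highest median AUC. Is its list tiny? Then look earlier, because if these soils separate easily, you can throw away real signal and still predict beautifully.

Experience elsewhere is mixed, so run both metrics on identical splits and count how often each function returns. And test new orchards, because reproducible need not mean true.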